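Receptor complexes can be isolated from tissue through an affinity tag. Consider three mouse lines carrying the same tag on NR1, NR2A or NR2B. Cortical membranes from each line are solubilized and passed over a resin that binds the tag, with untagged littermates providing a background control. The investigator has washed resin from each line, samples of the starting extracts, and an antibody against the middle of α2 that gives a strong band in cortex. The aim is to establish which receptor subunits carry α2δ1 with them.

Score every pull-down with antibodies to two separate parts of α2δ1. The protein is heavily glycosylated, and different partners may bind differently modified pools. An internal antibody can recognize the input and one bound pool while missing another, making a shared association appear NR2A-specific. Neither tag capture nor knockout validation shows that each bound pool is detectable.

1. Choose an α2 N-terminal antibody as the main probe and a δ1 antibody as confirmation. Keep the internal antibody as a supplement.
2. Reserve some resin and elute the rest under reducing conditions. Divide each eluate among three blots, one per antibody, each with input and untagged control. Confirm bait capture.
3. Use gradient gels and 0.2 µm PVDF to retain both α2, at 140–150 kDa, and δ1, about 17 kDa without sugars. If the resin sheds IgG, choose secondaries that avoid comigrating chains.
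4. Heat the reserved resin for 10 minutes at 100°C in phosphate buffer, pH 7.7, with 0.5% SDS and 1% β-mercaptoethanol. Cool, add octylthioglucoside to 0.65% to counter the SDS, and incubate with PNGase F for 18 hours at 37°C beside a mock digest. Probe with both α2 antibodies. Authentic α2 should shift to about 100 kDa.
5. Image whole lanes, recording any band near 75 kDa separately as possible degraded α2.
6. Call association when N-terminal and δ1 signals reproducibly exceed the control, whatever the internal antibody shows. Report no detectable association only if all probes are negative despite good capture. Distrust an NR2 positive with an NR1 negative, because assembled receptors contain NR1.
7. Divide each unsaturated internal signal by its N-terminal signal. Variation between baits suggests unequal recognition. Reload to match N-terminal signals to exclude a sensitivity difference.

Evidence for this discrepancy is limited, and masking by sugars is a hypothesis. Only recovery of the missing signal after digestion would support it, so digestion cannot replace the second antibody.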